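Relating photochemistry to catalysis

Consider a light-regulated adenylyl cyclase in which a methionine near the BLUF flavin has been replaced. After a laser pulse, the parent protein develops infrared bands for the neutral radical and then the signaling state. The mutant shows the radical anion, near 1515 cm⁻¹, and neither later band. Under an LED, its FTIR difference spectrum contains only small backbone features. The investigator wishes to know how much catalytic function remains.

Neither spectrum counts the molecules that are active under steady illumination. The pulsed signal reflects quantum yield, Φ, while two-state occupancy follows f = ΦσI/(ΦσI + 1/τ), with cross-section σ, photon flux I and lifetime τ. A lifetime of seconds can compensate for an undetectably small Φ. The FTIR signal reflects f(light) − f(dark), and so shrinks when protein is lit-like beforehand. Treating it as corroboration can lead one to discard an enzyme of almost normal efficiency.

Function must therefore be measured. Begin with visible spectra in darkness and sustained light, where a modest flavin red shift hints at activation. With or without a shift, assay the continuously illuminated enzyme, coupling pyrophosphate formation to NADH consumption at 340 nm. Validate the readout by adding the coupling system to reactions already illuminated and quenched.

Obtain kcat and KM from an ATP series and report them with their quotient, which alone can disguise slow turnover. An absolute dark rate above the parent's points toward pre-activation. Both explanations remain proposals, and the frequency of such mutants is unknown.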